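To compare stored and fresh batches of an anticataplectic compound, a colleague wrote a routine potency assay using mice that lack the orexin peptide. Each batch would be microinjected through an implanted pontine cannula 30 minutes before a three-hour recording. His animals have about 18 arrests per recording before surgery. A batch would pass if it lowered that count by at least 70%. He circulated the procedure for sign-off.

An inactive batch could pass. Pontine cannulation and a recent vehicle infusion can by themselves remove around 95% of arrests, whereas intraperitoneal saline spares them. He should provisionally expect about one arrest per session without any compound, which leaves almost no room to measure potency.

That expectation comes from limited evidence in receptor-deficient mice, so he must check his own line before surgery, after recovery and after vehicle. Batches should be judged against vehicle in the same implanted animals. If vehicle counts stay near zero, this assay cannot rank them.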